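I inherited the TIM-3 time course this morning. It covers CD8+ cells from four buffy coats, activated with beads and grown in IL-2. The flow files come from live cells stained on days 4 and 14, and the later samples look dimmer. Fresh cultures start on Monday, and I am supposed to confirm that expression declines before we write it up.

What could that antibody actually reach? It saw only the outside, and late effectors may keep most of their TIM-3 inside. These dimmer cells could even contain more.

I need two tubes per donor per harvest. Both get anti-TIM-3 on ice, followed by fixation and permeabilization. One then gets the same conjugate again for total protein, while the surface tube gets buffer. I'll subtract matched backgrounds and divide day 14 by day 4 for each readout. Opposite trends would suggest internal accumulation. The evidence for that pattern is limited, so I'll also blot whole-cell lysates.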